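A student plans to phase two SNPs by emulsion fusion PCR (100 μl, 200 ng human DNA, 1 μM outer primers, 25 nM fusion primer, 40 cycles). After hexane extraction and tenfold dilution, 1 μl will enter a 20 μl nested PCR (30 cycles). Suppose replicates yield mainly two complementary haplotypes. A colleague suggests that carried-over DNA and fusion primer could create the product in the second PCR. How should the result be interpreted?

Emulsion fusion PCR preserves phase because each droplet rarely holds more than one molecule of the target region, so only alleles from the same chromosome are joined. The nested PCR then amplifies those ready-made fusions.

For the colleague's explanation to hold, new fusion in the second tube would have to compete with them. Assuming recovery in about 100 μl, the dilutions total 200-fold, leaving at most roughly 0.125 nM fusion primer and 0.2 ng of genomic DNA, or about 60 haploid genomes. That is very little primer and template beside the products of 40 cycles, which can amplify immediately.

The pattern provides a further check. In an open reaction, amplicons from both chromosomes mix, so fusion would give all four allele combinations in broadly similar amounts. It would not repeatedly favour two complementary ones.

The two predominant haplotypes should therefore be read as the donor's true phase, established in the droplets. For example, mainly A–C and G–T products mean that A lies with C on one chromosome and G with T on the other.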